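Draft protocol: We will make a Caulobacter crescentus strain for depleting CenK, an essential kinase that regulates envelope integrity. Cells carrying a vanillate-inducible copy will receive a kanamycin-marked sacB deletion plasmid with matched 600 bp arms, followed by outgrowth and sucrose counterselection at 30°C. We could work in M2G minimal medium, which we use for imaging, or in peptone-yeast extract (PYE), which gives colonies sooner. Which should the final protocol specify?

Comments: This protocol alters a system that keeps cells intact while also putting them through several harsh manipulations. Cells in that position may have enough reserve for ordinary growth and too little for transformation and selection, so the fastest medium need not be one that lets them through.

With CenK expressed from a foreign promoter, the envelope is the possible weak point, and the low osmolarity of PYE is the added burden. Losing new deletants would leave plates of revertants and make a workable design look impossible.

There is a precedent in the glucan synthase OpgH. Its depletion strains should be constructed in M2G with inducer, since PYE can yield none despite supporting normal induced growth afterwards. The reason is probably osmotic. Whether CenK behaves likewise needs checking, so specify M2G and keep PYE as a comparison.

1. Divide the transformation between the two media at recovery, with 0.5 mM vanillate in both.
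2. Keep each half in its own medium, with inducer, through selection, outgrowth, counterselection and patching.
3. Give M2G plates three to five days, judging by colony size.
4. Genotype about 24 sucrose-resistant, kanamycin-sensitive colonies from each, using primers outside the arms.
5. If only M2G gives deletions, stop screening PYE colonies and use M2G for later derivatives too.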